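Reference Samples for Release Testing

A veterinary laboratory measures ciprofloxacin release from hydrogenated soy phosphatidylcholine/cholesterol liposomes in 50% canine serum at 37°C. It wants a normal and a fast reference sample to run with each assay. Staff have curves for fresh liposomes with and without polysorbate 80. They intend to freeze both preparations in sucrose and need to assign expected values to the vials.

Assign values only from thawed vials, and replace polysorbate 80 with polysorbate 20 or Brij 30. Sucrose does not prevent polysorbate 80 from agglomerating the lipid during freeze-thaw. Why such close relatives differ is unknown, so every substitute needs its own test freeze.

Even a uniform thawed suspension will not reproduce its fresh curve. Freezing crystallizes the enclosed ciprofloxacin and lowers the dissolved concentration that drives it outward, roughly halving the release rate. A compatible surfactant chiefly raises the starting level of free drug. The intended fast reference therefore becomes a high-burst reference, and a truly fast one must be prepared unfrozen.

Prepare several surfactant levels, including zero, at 12.5 mg/mL drug and 90 mg/mL sucrose. Equilibrate for thirty minutes and freeze 1 mL aliquots in liquid nitrogen, reserving some liquid for comparison. Thaw at room temperature, vortex, and test promptly, discarding preparations that settle or grow turbid over half an hour. Record both initial percent free drug, R0, and thirty-minute release of the remainder, 100 × (R30 − R0)/(100 − R0). The evidence covers only one formulation, so confirm the slowdown in canine serum.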